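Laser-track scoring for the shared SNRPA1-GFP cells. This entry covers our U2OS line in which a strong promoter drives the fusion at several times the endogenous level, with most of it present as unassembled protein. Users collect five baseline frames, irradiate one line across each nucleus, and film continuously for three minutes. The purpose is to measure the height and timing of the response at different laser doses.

1. Score the untreated movies directly, using R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)] after background subtraction. This corrects for starting brightness and overall bleaching. Recruitment can be hidden in weakly expressing cells, where splicing occupies most of the tagged protein. This line already carries an unassembled surplus, so pretreatment with transcription or splicing inhibitors is unnecessary.

2. Apply the same calculation to an undamaged region. Its fluctuations show how far R must rise above one to count as recruitment.

3. Include the earliest frames when finding peak height and time, because the response can be rapid and brief.

4. Compare doses among nuclei of similar initial brightness, so that differences in expression are not mistaken for effects of dose.

5. Run GFP alone and confirm damage by γH2AX staining. These controls detect tag artifacts and failed irradiation. If both pass, record a flat curve as no detectable recruitment at that dose.

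6. Label the results as coming from an overexpressed fusion, since they do not show how much native SNRPA1 reaches damage.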